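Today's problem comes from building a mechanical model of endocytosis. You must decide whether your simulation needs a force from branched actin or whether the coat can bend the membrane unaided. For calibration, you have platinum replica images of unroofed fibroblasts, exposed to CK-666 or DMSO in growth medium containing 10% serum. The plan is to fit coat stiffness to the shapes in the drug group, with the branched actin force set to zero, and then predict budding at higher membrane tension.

Each of those shapes formed under whatever actin the living cell still had, and in 2–10% serum, CK-666 leaves a great deal of it branched. Set that force to zero and your fit credits the coat with work done by actin. Every prediction about tension inherits the error.

So get better calibration data. Hold the cells in 0.1% serum for roughly 18 hours, then give 200 µM drug for 4 hours at that same serum level. Run a starved vehicle group alongside, plus one in 10% serum, because withdrawal alone favors large, flat lattices. Your drug comparison is between the two starved groups. Unroof quickly in the cold and fix immediately, before branches can regrow.

Now, how do you know it worked? The support for this regimen is qualitative, so look in your own micrographs. Count what fraction of lattices contact branched networks in each group. A retracted cell edge won't tell you that. You want networks present in controls and missing from most treated lattices. Otherwise, you have no grounds for dropping the actin term.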